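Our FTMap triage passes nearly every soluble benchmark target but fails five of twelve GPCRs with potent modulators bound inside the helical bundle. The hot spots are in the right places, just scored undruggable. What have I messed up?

Probably nothing. The usual 16 probe cluster threshold comes from soluble proteins, and GPCR allosteric pockets can bind potent ligands with half that. Orthosteric and lipid sites probably draw probes away, and a pocket's share may split among adjacent hot spots.

Shortlist by rank within each structure instead, keeping pockets in the top three of either FTMap or FTSite. Before rejecting one, try summing hot spots within about 5 Å in the same cavity and reranking.

If any still fail, check where the top consensus sites sit. Delete fusion partners, nanobodies or G proteins, mask dominant lipid-facing, orthosteric or intracellular sites outside your pocket, and remap. Check for leftover heteroatoms and missing side chains, and map the modulator-bound conformation or a few MD snapshots, since slightly closed pockets score poorly.

Run all twelve identically, widening the rank limit for families whose known sites are missed. No lower cutoff is validated and ranking's false-positive rate is unknown, so check enclosure too, and test on decoy pockets and receptors you held back.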